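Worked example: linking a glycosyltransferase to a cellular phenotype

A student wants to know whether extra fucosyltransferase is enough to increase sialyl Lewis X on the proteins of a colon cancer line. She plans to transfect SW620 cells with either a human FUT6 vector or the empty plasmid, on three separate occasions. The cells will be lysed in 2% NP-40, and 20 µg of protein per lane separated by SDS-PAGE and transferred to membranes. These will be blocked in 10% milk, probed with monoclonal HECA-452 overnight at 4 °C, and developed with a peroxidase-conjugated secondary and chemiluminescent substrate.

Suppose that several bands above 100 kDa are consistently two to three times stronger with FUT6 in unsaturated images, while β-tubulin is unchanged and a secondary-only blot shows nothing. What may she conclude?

The first thing to weigh is that HECA-452 recognizes sialyl Lewis A as well as sialyl Lewis X, and colon cancer cells can make both. For the A isomer to explain your result, it would have to add one to two times the entire control signal. Making it requires α1,4-fucosylation of type 1 chains, whereas FUT6 adds α1,3-fucose to type 2 chains and has essentially no α1,4 activity. Any competition for GDP-fucose would tend to lower it. A constant background would actually understate your effect: if it supplied roughly half the control signal, a two- to threefold total rise would mean a three- to fivefold rise in the sialyl Lewis X signal.

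Antibody binding or chemiluminescent substrate can also become limiting even when the image is unsaturated. At an ordinary 20 µg load this is probably modest, and it would compress the difference rather than create one.

With steady tubulin and a blank secondary-only blot, you can conclude that FUT6 overexpression is sufficient to increase sialyl Lewis X, detected as HECA-452 reactivity, on several high-molecular-weight proteins in SW620 cells. Treat the fold change as semiquantitative. Identifying the carriers or showing selectin-dependent adhesion would take separate experiments.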